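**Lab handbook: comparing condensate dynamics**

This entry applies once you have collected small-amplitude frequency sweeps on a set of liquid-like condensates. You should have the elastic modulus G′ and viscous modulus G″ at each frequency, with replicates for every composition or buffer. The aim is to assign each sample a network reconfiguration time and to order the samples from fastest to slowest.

Fit both moduli to two Maxwell components and report the slower time, even when the curves cross cleanly once. If the fast mode's viscosity exceeds roughly a quarter of the slow mode's, the inverse crossover lies nearer the fast time. It can fall short severalfold to over tenfold and scramble your ranking.

1. **Convert frequencies to rad/s.** Using hertz distorts the times by 2π.
2. **Fit the curves simultaneously**, since both constrain the same parameters. Use G′ = Σ ηᵢτᵢω²/[1 + (ωτᵢ)²] and G″ = Σ ηᵢω/[1 + (ωτᵢ)²], with i = 0 or 1, nonnegative viscosities and times, and τ₀ < τ₁. Logarithmic residuals keep large moduli from dominating, and several starting guesses guard against local minima. No crossing is required.
3. **Test simpler models** by residuals and an information criterion to avoid overfitting. If τ₀ is indistinguishable from zero, fix it there, leaving η₀ω in G″. Keep one mode if it suffices.
4. **Bootstrap over replicates**, because the standard error of τ₁ can approach 50%. Confirm that 1/τ₁ falls within your sweep, and measure lower frequencies if τ₁ is poorly constrained.
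5. **Check physical consistency.** The sum η₀ + η₁ should match low-frequency G″/ω and, approximately, bead-tracking viscosity. Salt should shorten τ₁ in electrostatically driven samples. Disagreement with photobleaching recovery alone does not invalidate the fit, because binding can limit recovery. Compare recovery with bead tracking under identical conditions to find out.
6. **Rank by τ₁**, leaving differences within uncertainty unresolved. Include τ₀ and η₀/η₁ so readers can judge the fast contribution. If only a crossing is available, label its inverse a crossover time, a lower bound on τ₁ under this model.

Assigning τ₀ to conformational motion and τ₁ to reconfiguration is an inference, and how often the bias matters is uncertain. Gels, rapidly aging samples and broad spectra may have no single reconfiguration time.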